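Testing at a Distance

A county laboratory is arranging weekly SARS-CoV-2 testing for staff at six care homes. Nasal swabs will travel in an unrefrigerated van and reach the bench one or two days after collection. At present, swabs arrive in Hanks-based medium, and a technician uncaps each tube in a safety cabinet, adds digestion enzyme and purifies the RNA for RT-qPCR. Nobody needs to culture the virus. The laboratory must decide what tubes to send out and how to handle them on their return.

Protection of the RNA should begin at collection, so put proteinase K in the tube before the swab. Nasal fluid contains RNases, and enzyme added at the bench cannot restore RNA lost on the road. Prefilling also allows heat inactivation before anyone removes a cap.

Although dilute proteinase K might seem too fragile for this, it stays active in plain water for a couple of weeks at room temperature. It needs no buffer or detergent. Avoid Hanks-based medium, in which RNA can be lost even with enzyme present.

1. Combine 20 µL of 20 mg/mL proteinase K with 980 µL of nuclease-free water per tube, giving 0.4 mg/mL. Use the tubes within about two weeks.
2. Collect each swab straight into the liquid, and process it within three days.
3. Heat the sealed tube for 30 minutes at 37°C and then 30 minutes at 75°C. Regard it as infectious until inactivation is validated for your tubes and heater.
4. Purify the RNA for the best sensitivity. Alternatively, confirm that the protease is inactive and use the liquid as up to two-thirds of the reaction, accepting a quantification cycle (Cq) two or three cycles later.

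Support for these storage times is limited, and any sensitivity gain over adding enzyme on arrival is unmeasured. To check shelf life, digest bovine serum albumin for an hour with dilutions of stored and fresh enzyme, and compare loss of the 66 kDa band on a gel.

To check transport, spike fresh and aged tubes with intact virus at two levels, one near the detection limit, with and without pooled nasal fluid. Hold them for zero, one and three days at the van's worst temperature, then extract beside a reference in commercial RNA stabilizer. Fold loss is ideally 2^ΔCq. Validate with paired patient swabs before reporting, and collect separately for culture or antigen tests.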